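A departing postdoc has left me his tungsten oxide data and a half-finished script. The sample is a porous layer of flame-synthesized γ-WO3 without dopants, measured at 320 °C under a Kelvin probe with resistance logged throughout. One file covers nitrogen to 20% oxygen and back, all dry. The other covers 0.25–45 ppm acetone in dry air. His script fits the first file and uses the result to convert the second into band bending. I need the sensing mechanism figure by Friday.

The script will return a slope whatever the first file looks like, so I need to see those points before running it. On this kind of WO3, the oxygen relation can reverse direction partway through. Molecular oxygen might be moving φ through dipoles without moving R to match, though that remains a hypothesis. Fitting across a reversal would make my band-bending values arbitrary.

I'll find or record an SnO2 control to clear the apparatus. Then I have two questions. Do R and φ each go up with oxygen and come back down? Is ln R straight against φ? A no to either means that I disable the conversion and show oxygen as bare points.

The figure can survive that, because oxygen stayed fixed in the acetone file, which may still be log-linear. My main panel would show its own fit, ln(R/R_air) = Δφ/(mkT), with kT at 51.1 meV. Roughly 120 meV per resistance decade means that m is near one, as expected for depletion control. The caption must not claim constant affinity, since a proportional dipole shift would leave the line straight.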